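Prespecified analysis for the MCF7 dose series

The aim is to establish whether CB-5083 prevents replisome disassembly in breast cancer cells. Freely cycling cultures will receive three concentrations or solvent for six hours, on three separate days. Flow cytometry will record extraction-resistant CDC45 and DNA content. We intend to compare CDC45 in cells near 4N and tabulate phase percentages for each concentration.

Each concentration must first pass a progression test. Blocking p97 for this long seems to freeze the whole cycle, so percentages can hold steady while cells near 4N still carry unfinished forks.

We will tag replicating cells in duplicate plates with 10 µM EdU for 30 minutes, wash, and only then apply treatments. Samples will be taken immediately, halfway, at six hours, and at the piloted end of control S phase.

The test statistic is the gain in position of undivided EdU-positive cells, where position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Each gain will be compared with that day's solvent control, which must advance from approximately 0.5 towards 1. Supporting measures will be labelled cells at 4N or back in G1, mitotic fraction, and endpoint EdU uptake in additional plates.

At concentrations with normal gain and uptake, raised G2 CDC45 will support a disassembly defect. At those with reduced gain, that conclusion will await confirmation by UBXN7 knockdown, because stalled replisomes also contain CDC45.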